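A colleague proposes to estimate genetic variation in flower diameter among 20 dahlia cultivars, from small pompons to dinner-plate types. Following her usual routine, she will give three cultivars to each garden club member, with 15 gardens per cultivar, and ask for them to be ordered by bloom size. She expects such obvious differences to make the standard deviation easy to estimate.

Obvious differences will help her order the cultivars, but they put the SD at risk. In simulated crop trials in one environment, precision-weighted analysis of means from ranks tends to underestimate genetic SDs of roughly twice the residual or more unless replication is generous. About 30 replicates suits smaller ratios, while larger ones can demand over 100.

Her dahlias are surely at the wide end. Keeping the rankings would mean recruiting more gardens and confirming the number by simulating her own design. I recommend that members measure the blooms with a ruler instead.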